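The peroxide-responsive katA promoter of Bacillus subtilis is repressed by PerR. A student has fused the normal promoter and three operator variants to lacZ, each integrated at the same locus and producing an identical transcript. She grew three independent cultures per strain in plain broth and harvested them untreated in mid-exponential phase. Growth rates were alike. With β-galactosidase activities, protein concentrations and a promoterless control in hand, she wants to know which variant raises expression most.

The right calculation follows from how the signal is made. During steady growth, a stable enzyme accumulates until its synthesis balances dilution, so approximately:

Specific activity = background + k × transcription rate × active fraction / growth rate.

Here k covers the enzyme made per transcript and the assay's response. A ratio of background-subtracted activities reports transcription whenever the other factors cancel.

They can fail to cancel when cultures receive different oxidants, which may inactivate β-galactosidase or hinder translation unequally. Such comparisons call for mRNA measurements and tests of the reporter. These cultures, however, were harvested untreated. Although the promoter responds to peroxide, nothing was added that could change the active fraction. The transcripts and growth rates also match, so the ordinary ratio is right.

She should divide each activity by the protein assayed, subtract the promoterless value, and calculate:

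Relative expression = corrected variant activity / corrected normal promoter activity.

She can then report the means and their uncertainty across cultures. The largest ratio identifies the most active variant, provided its lead exceeds that uncertainty.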